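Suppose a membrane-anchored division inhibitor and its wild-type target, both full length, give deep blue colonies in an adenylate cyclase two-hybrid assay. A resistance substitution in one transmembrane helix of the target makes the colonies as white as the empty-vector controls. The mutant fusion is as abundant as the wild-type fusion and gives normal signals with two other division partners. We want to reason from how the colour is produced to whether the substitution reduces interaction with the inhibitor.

Start with the origin of the signal. Each protein carries one fragment of adenylate cyclase. Association brings the fragments together, producing cyclic AMP, which switches on beta-galactosidase expression. That enzyme converts X-gal to a blue product. Colour therefore requires that the fusions be present, be suitably folded and placed in the membrane, and associate.

A loss of colour could reflect a failure of any of these requirements, so take them in turn.

First, consider amount. The inhibitor construct is the same in both tests, and the mutant target is as abundant as wild type. A shortage of target does not explain the white colonies.

Second, consider competence. The mutant gives normal signals with two other partners. Its cyclase fragment is therefore functional and accessible, and gross misfolding or failed membrane insertion is a poor explanation.

Third, consider range. The wild-type signal is strong and the mutant signal matches the negative control. Under the same plating and incubation conditions, that difference is easily read by eye. Reduced interaction with the inhibitor is the explanation that remains. Background colour marks the assay's detection limit, so it supports a reduction without supplying an affinity.

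Now ask whether a further probe is needed. Trouble arises when a weak colour stays the same and is taken to prove retained binding. Full-length YneA behaves that way with resistant FtsW variants whose association with its transmembrane segment is weakened. There, imaging and a test with the segment alone uncover what the colour misses. In the present case the full-length assay has already detected the defect, and no part of the argument relies on an unchanged inhibitor signal.

Report that the substitution reduces interaction with the inhibitor, present the abundance and partner controls with it, and proceed without making truncations.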